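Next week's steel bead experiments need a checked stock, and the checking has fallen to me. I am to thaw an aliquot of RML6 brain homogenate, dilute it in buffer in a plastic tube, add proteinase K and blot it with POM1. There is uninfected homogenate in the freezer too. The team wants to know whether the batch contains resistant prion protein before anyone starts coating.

The mention of beads makes me think about band position. When RML6 is dried onto steel and digested there, resistant protein can persist as fainter bands that have not moved, and insisting on a shift would miss it. My aliquot, though, goes straight from the freezer into buffer and is digested as a liquid. It never dries or meets a bead. What happens to the rest of the batch next week has no bearing on this blot.

The ordinary reading therefore holds. I will run four lanes, with infected and uninfected homogenate each digested and undigested, working under our normal prion containment. The uninfected signal should vanish. The infected sample should leave a core about 6–8 kDa smaller than its undigested partner.

If the infected bands merely fade and stay where they were, I have no grounds to accept them. I would treat that, or any surviving uninfected bands, as incomplete digestion, check the enzyme and conditions, and repeat. I will release the stock once I see the shifted core beside a cleared uninfected lane.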